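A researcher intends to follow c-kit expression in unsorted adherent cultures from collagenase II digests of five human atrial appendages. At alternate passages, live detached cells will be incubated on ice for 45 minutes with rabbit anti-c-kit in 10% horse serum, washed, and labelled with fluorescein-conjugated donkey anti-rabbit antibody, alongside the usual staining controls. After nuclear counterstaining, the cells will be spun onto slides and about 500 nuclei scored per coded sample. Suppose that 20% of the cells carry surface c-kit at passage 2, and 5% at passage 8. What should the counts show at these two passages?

The counts should show about 100 positive cells per 500 at passage 2 and about 25 at passage 8, a fourfold fall.

Could nonspecific antibody binding inflate these figures? To obscure the decline, it would have to label a substantial share of negative cells. Serum blocking and washing limit sticking, intact cells exclude antibody from their interiors, and the usual controls set the background threshold. Fc-receptor-bearing leukocytes should also be scarce in passaged adherent cultures. Background should therefore be small beside a 15-point drop.

Sampling alone gives approximate 95% ranges of 82–118 and 15–35 positive cells per sample, so the two passages should be easy to distinguish.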